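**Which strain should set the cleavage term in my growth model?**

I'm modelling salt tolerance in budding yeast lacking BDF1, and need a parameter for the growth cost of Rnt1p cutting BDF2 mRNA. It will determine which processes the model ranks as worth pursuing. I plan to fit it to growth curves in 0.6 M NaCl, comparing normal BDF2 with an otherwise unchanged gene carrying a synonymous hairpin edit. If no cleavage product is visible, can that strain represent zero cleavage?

**Best answer:** Fit the term using the four-codon in-frame deletion at the hairpin tip instead. Although the synonymous BDF2 allele gives no detectable cleavage product, it gains a 3′ splice site that yeast really uses. Under your conditions, it also restores less growth than the deletion. Extra decay through splicing is the likely explanation, though the deletion could affect the protein too. Fitting to the synonymous strain risks making the cleavage cost too small and pushing it down your ranking. Collect deletion and intact-hairpin curves together, and feed their difference into the model.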